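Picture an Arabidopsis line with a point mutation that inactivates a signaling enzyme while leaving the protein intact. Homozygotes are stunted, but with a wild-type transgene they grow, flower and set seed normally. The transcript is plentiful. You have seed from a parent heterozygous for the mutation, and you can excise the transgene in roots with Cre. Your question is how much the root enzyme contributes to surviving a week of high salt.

Healthy plants like these appear whenever a transgene supplies enough activity for a comfortable growth chamber. Salt may demand much more. Severalfold extra transcript can yield barely any extra enzyme, and the inactive version is still there to compete. So if you simply compare homozygotes with and without Cre, your control may itself be a partial mutant, and you will underestimate the enzyme's role.

Make Cre-negative heterozygous siblings your reference, because they retain a native wild-type allele. Grow four groups of transgene carriers: homozygotes and heterozygotes, each with and without Cre.

Now measure total root enzyme relative to plants without the transgene, and call that R. The working share is about (R − 1)/R, so 1.5 would mean only a third. That assumes mutant protein levels have not shifted, and nobody can give you a safe cutoff.

You therefore pilot the whole week of salt, and time your harvest before the weakest group bleaches. Some transgenes do rescue completely. Yours qualifies as a control only when signaling, damage and survival match the heterozygotes.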